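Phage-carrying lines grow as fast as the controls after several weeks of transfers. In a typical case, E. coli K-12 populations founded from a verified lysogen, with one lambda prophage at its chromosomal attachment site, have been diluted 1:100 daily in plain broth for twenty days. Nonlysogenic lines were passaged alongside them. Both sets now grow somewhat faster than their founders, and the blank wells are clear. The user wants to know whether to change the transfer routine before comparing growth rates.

Keep the routine and make the comparison as planned. Simple dilution becomes a concern with an unselected, non-integrating chronic phage such as M13. Its genomes can dwindle until some daughters probably receive none, and a population can keep growing quickly after the phage has gone. Such experiments may need about 1% uninfected ancestor at each transfer.

Here, lambda sits in the chromosome, so it is copied and passed to both daughters with the host's own genes. That route to loss is absent, and spontaneous curing is rare. Adding ancestral cells would introduce gene flow and fresh targets for infection without solving any problem.

Continue the daily 1:100 transfers and freeze samples on the usual schedule. Revive founders and evolved lines together, condition them in the same broth, and measure their growth in randomized wells. Compare each line with its own founder, treating independent populations as the replicates. Include the ordinary PCR for the prophage junction when confirming final strain identities. Similar gains in both sets are consistent with adaptation to the broth.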